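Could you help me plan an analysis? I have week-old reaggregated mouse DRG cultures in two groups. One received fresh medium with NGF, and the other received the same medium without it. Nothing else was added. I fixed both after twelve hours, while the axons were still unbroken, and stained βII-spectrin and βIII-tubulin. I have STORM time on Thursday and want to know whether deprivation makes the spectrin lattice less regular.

An ordinary periodicity comparison will answer this. That score becomes misleading when a treatment also removes spectrin from parts of the axon, as 10 µM jasplakinolide can, because empty stretches are then either overlooked or mistaken for disorder. Your cultures received no drug, and you fixed them before fragmentation. Twelve hours of withdrawal disorders spectrin while leaving its coverage unchanged, so you do not need a separate coverage analysis.

1. Code the coverslips so that you cannot tell the groups apart, and use the same acquisition settings throughout.

2. Pick unbundled axons in the tubulin channel, so that attractive spectrin bands cannot influence your choice. A diameter below 700 nm is a workable limit.

3. Image from about 3 mm beyond the cell bodies to 40 µm before the tip. Proximal axons can appear weakly periodic even when healthy. The evidence for this is limited, so confirm that your zone gives clear bands on a spare NGF-fed coverslip.

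4. Trace each axon in the STORM reconstruction and count spectrin localizations in 10 nm bins along it.

5. Divide the profile into adjacent 1,900 nm segments, autocorrelate each one, and average the curves for that axon.

6. Subtract the trough near 95 nm from the peak near 190 nm. This gives one amplitude per axon.

7. Decode the samples and compare amplitudes, accounting for the fact that axons from the same culture preparation are not independent. Report the difference, its uncertainty, and any exclusions.

If the deprived axons have lower amplitudes, you can take that at face value: their spectrin lattice has become less regular.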